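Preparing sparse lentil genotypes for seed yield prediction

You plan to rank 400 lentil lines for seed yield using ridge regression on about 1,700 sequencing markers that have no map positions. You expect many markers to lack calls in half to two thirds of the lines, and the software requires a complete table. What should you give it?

Markers are correlated across lines, so a line's observed calls carry information about its gaps. Column means ignore this, and strict filtering discards most of the markers. In wheat, barley and maize, random forest imputation helps prediction most under heavy missingness, just where it recovers masked calls worst. Lentil is a different species, so check for that gain by predicting yield.

Keep markers with up to 70% missing, set phenotypes aside, and start with marker means. Going from the fullest marker to the emptiest, fit a 100-tree regression forest to the observed calls using the other markers, and put its unrounded predictions in the gaps. After each pass, calculate sum((new − old)²)/sum(new²). At the first increase, take the preceding matrix, or else finish at ten passes.

Run ridge regression on this matrix and on a mean-filled one, with identical, repeated cross-validation folds. Adopt the forest when its advantage in yield accuracy exceeds the variation between repeats, however low its masked-call R² may be.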